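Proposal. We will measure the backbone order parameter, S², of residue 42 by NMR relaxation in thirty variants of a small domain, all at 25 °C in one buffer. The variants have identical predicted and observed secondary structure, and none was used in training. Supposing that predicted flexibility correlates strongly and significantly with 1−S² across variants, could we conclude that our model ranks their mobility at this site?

Review. A correlation can flatter a model when the observations belong to obvious groups with different averages, since telling the groups apart is enough to earn it. Along a protein chain, merely putting loops above strands and helices does this, so whole-chain predictions must beat that rule.

However, the shortcut needs structural class to vary among the points being correlated. Yours are all one position, with the same assignment throughout. The rule would give thirty tied values and could explain none of the ranking.

Use the ordinary Spearman correlation, with its confidence interval. The supposed result would support your conclusion for this site.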